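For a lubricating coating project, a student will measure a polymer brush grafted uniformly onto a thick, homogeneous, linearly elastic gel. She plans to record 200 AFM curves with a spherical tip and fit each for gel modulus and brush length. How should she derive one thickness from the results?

An average over positions equals the sum of each site type's mean length multiplied by its share of the surface. On excised aorta, where long, soft covered sites can adjoin short, stiff depleted ones, that sum confounds coverage with thickness.

Here the grafting is uniform and the gel is the same throughout, so there is one site type with a share of one. The sum reduces to that type's length, and every curve estimates the same quantity. She should pool the fits and report their mean length and scatter.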